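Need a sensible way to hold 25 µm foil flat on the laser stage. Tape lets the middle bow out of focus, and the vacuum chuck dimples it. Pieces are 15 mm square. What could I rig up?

I'd stick the foil to a flat carrier with a thin liquid film. Put a microliter or two of water on a clean piece of plate glass, lay the foil on it, cover it with lens tissue and press with a second flat. Blot the edges until the foil stops sliding. Capillary force holds the whole area evenly, and your existing chuck can hold the glass. Two small tape tabs prevent drift, and a little glycerol in the water slows drying. Clean both faces carefully, because a single dust grain will show through foil this thin.

That works well for light marking or texturing. If you're cutting through, or putting in enough heat to boil the film or curl the foil, use a temporary mounting wax instead. Warm the carrier on a hotplate, spread a very thin layer, and let the foil cool under a flat weight with a sheet of PTFE between them. Release it by soaking in the wax's recommended solvent, since peeling will crease it. This also keeps cut parts in place, though you'll have residue to rinse off.

For many pieces, or surfaces that must stay clean, put a flat porous ceramic or fine sintered metal plate on your chuck. The dimples come from foil sagging into the holes, and pores around 10 µm are too small for that. Mask the unused area with tape and add a bleed valve so you can use the lowest vacuum that holds. If you only work on the central few millimeters, a thin steel window frame pulled down by magnets is another dry option, although the middle can still lift as it warms.

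Before running, check focus at the center and four corners. A steady change across the piece means the carrier needs shimming. If the foil starts flat and only bows during the job, use several faster, lighter passes and spread the scan order around the piece.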